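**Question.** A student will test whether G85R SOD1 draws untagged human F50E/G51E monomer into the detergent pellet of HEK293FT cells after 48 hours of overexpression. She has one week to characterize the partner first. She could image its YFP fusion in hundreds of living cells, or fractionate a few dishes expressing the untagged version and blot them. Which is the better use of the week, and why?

**Model answer.** The experiment relies on an altered protein having a low background, and the two options measure different kinds of background. A protein can be evenly spread through a cell and still sediment after extraction. Passing one test of solubility thus says little about another, especially when the tag changes too.

Imaging would show diffuse human monomer and encourage her to attribute any later pellet band to G85R. She would overestimate recruitment, because untagged F50E/G51E reaches about the insolubility of the aggressive mutant A4V on its own under these conditions. Its nearly native fold after purification does not prevent this. Loss of the dimer's support is a possible cause, as are the substitutions and the detergent.

She should fractionate, using the planned expression level, detergent and harvest time, and compare the monomer's pellet-to-supernatant ratio with those of wild type and A4V. Only a value near wild type would justify her original readout, and she should expect a much higher one. Lower expression is worth screening but is not an established cure. If the ratio stays high, she should measure it with and without G85R at 24 and 48 hours, and obtain independent evidence of association before calling any change recruitment.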